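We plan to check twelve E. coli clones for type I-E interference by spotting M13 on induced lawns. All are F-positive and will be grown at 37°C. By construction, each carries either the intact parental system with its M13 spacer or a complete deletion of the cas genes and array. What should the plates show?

You are sorting unknowns with a test that favours strong responses, which is risky whenever some samples might respond only slightly. Partly active Cascade mutants can look defenceless on phage lawns, and distinguishing them from dead ones takes transformation of pre-induced cells with target, escape-mutant and empty plasmids.

But there must be an intermediate for the assay to overlook. Your clones have either the whole system or none of it, so spots will separate them.

Expect two clear groups. Intact clones should reduce plaquing by roughly 10,000-fold or more, while deletions should plaque like an unprotected host. Spot tenfold dilutions alongside your usual controls, and assign the clones directly from the plates.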